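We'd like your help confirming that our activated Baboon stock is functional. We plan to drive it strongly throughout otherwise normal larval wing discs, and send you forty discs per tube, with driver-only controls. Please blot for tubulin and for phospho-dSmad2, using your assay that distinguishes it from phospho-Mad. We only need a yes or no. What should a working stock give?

Strong expression of one member of a complex can drain partners that are needed elsewhere. Too much oxygenase in a lysate, for instance, lowers the reaction rate, probably by tying up scarce helper proteins. Your discs may well suffer something comparable, since excess Baboon lowers pouch phospho-Mad, probably by taking the co-receptor Punt from the BMP receptor Thickveins.

That would mislead you only if your verdict rested on the deprived pathway's output. You are scoring dSmad2, Baboon's own preferred substrate, and a fall in phospho-Mad won't register in that measurement.

A working stock should give more phospho-dSmad2, relative to tubulin, than the controls. Send the two genotypes, and we'll run them side by side.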